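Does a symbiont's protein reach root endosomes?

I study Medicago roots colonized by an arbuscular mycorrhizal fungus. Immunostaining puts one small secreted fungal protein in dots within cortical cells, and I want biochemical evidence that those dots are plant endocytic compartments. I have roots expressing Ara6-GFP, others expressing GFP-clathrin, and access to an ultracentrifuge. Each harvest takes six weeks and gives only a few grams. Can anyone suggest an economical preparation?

Accepted answer: The standard recipe discards everything that sediments at 30,000 × g and collects vesicles at 100,000 × g, which could put your best material in the bin. Endosomes are bigger than newly budded vesicles, and in plants clathrin lingers as far as the early endosome. Either of your tags may therefore recover its cargo chiefly from the first pellet.

Grind heavily colonized roots in cold, detergent-free buffer and remove debris. Collect the 30,000 × g pellet, resuspend it, and use it as your primary input for anti-GFP capture.

The evidence for this is limited and comes from diseased leaves, so check it on your first harvest. Spin the supernatant at 100,000 × g and capture that pellet separately. For the same root mass, ask which eluate gives more fungal protein, both overall and per unit of bait. Judge only after capture, since both crude pellets can contain tag and cargo without the two sharing a membrane.

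Include untagged roots, and confirm that the washes remove ER, Golgi and plastid markers.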